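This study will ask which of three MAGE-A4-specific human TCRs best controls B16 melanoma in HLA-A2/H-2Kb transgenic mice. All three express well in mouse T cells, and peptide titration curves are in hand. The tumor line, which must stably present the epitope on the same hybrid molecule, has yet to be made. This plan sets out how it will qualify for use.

**Construct.** We will fuse the human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored chimeric heavy chain, retaining Y84 and adding H74L (mature numbering). Mouse β2m with Y84A or a disulfide trap can give no stimulation in this chimera, which would make all three receptors look useless.

**Qualification.**

1. T cells must recognize pulsed cells bearing untethered heavy chain, pretreated with IFN-γ if HLA is low.
2. The line must stain for human β2m.
3. Killing and cytokine release, including readings from undiluted supernatant, must exceed those against an irrelevant-epitope trimer.
4. A nearly nonbinding TCR will show whether abundant antigen flatters weak receptors.
5. Engineered and parental tumors must grow comparably in the transgenic hosts.

**Interpretation.** Passing step 1 but failing step 3 will implicate the construct. We will then vary β2m species and groove substitutions separately, selecting on specific response. Evidence for this design is narrow, and its decisive feature is unknown. We will draw no conclusions about natural processing.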